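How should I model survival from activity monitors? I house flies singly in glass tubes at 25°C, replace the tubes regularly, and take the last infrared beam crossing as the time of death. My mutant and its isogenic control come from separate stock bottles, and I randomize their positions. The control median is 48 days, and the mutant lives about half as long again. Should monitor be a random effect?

The usual approach is a survival model with a monitor term, but it cannot separate genotype from an infection acquired in the stock bottle. Flies carry that into their tubes. Nora virus is widespread and often silent, and an infected control can make an ordinary mutant seem 30–60% longer-lived. That estimate rests on limited, correlational evidence, so check your own flies. Tube housing may alter lifespan, but 45–60 days is no proof of health when wild types can reach 70–90.

Assay every stock for Nora by RT-qPCR at three weeks of age or older, including a positive control and a host reference gene. If you find it, put embryos of all lines through 3% bleach for three minutes, followed by two one-minute washes in distilled water. Supply cultured commensals or fresh food, never feces from untested flies. Allow two generations and retest before loading clean tubes. Cleaned stocks get reinfected, so handle them separately and test aged flies from each run.

Then include a second wild type and analyze medians from at least three independent runs by ANOVA, correcting for multiple comparisons. If the gap closes, the original runs do not demonstrate a longevity gene.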